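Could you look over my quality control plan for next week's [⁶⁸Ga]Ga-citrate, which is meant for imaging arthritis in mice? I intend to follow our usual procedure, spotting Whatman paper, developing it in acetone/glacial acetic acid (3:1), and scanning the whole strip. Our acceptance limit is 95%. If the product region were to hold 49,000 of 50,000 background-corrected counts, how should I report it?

That would be 98% radiochemical purity, and your plan is sound.

The paper assay that needs extra attention is the one developed in aqueous acetate/acetic acid. There, free gallium can form two peaks, with the faster one lying under the citrate and making a batch look purer than it is. Experience differs between labs, so anyone using that buffer should compare separate strips of generator eluate and product, and go over to iTLC-SG in acetate, with fresh controls, if they overlap.

Your mobile phase is acetone/glacial acetic acid at 3:1, which does separate free gallium from the citrate on paper. Sharing a support and an acid with the aqueous method gives you no reason to replace it.

Spot and develop as you normally do, mark the solvent front, and scan the full length. Use your established integration regions, divide the product counts by the total, and multiply by 100. With the numbers you suggest, enter 98% and record that the batch meets the limit for this test.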